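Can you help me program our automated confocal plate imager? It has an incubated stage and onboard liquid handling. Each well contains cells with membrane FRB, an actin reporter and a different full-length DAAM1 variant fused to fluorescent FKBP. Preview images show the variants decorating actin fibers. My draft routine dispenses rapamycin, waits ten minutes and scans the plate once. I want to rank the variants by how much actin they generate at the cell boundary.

That routine could rank variants by how easily they escape actin. Filament-bound DAAM1 may scarcely relocate even after an hour of rapamycin, so a capable variant could score as a blank.

Pilot each variant with free FKBP in another color. If only the free FKBP moves for any of them, use the following routine across the comparison.

1. Acquire a baseline, then dispense latrunculin A to 500 nM and rapamycin to 1 µM.
2. Revisit each well every minute for around 15–20 minutes, until actin forms micron-sized spots and the released variant reaches the boundary.
3. Complete three exchanges within three minutes into warm, latrunculin-free medium with 1 µM rapamycin.
4. Scan immediately and repeatedly for tens of minutes.

Process only a few wells at once, because regrowth starts two to three minutes after washing. Include matched wells without rapamycin.

Export mean DAAM1 and actin intensities for the outer 1 µm and the cytoplasm, plus their ratios. Rank actin recovery only among variants with comparable recruitment. The schedule has little validation, so check it in your plates first.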